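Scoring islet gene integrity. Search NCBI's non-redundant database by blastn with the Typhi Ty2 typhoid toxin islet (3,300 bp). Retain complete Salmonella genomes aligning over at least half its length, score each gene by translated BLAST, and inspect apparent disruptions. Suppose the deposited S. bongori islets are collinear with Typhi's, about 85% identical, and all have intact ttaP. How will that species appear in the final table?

S. bongori should appear as an islet-positive species, with ttaP scored intact in every retained genome. A collinear islet will align over essentially its whole length, comfortably above the 1,650 bp cutoff.

The question is whether 15% divergence could make the search miss these islets or make sound genes look broken. At 85% identity there is roughly one difference every seven bases, which leaves many exact 11-base matches to seed blastn. Even megablast, with its 28-base seeds, would be expected to find several across 3,300 bp. A poorly conserved intergenic stretch might split the alignment, but combined coverage would have to fall below half before a genome was lost, which is implausible for islets this similar throughout.

Divergence is also distinct from disruption. Synonymous changes disappear on translation, and amino acid substitutions lower identity without interrupting the reading frame. If a divergent terminus shortens a translated alignment, the inspection step will show that the open reading frame continues. The remaining genes receive their own scores, which cannot be inferred from the state of ttaP.

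The table will therefore list S. bongori as carrying the islet, at about 85% nucleotide identity to Ty2, with ttaP intact in 100% of its retained complete genomes.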